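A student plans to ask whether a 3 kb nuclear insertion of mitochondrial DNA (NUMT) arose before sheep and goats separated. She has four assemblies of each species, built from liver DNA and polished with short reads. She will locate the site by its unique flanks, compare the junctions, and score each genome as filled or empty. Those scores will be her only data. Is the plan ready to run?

Her target is a scarce sequence assembled among abundant near-copies. In such a mixture, the commoner version can probably supply bases to the rarer one's consensus. An old NUMT may then look too much like modern mitochondrial DNA, and a date calculated from its identity comes out too young.

That could well happen in these liver assemblies. To mislead her, however, the altered bases would have to enter her argument, and she never uses them. An insertion with a rewritten interior still occupies its site.

She can proceed as planned, scoring a site as empty only where the flanks join without the insertion. The same insertion throughout both species indicates an origin before their split, while clean empty sites throughout one suggest a later origin.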